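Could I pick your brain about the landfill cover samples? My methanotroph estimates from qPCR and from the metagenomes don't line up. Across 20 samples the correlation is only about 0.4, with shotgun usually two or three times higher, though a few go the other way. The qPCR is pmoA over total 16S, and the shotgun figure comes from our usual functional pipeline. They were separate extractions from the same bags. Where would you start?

I'd start with the denominators. If your pipeline normalises to single-copy genes, it reports pmoA per genome, whereas qPCR gives pmoA per 16S copy. Soil bacteria often average two to four 16S copies, which could explain the whole offset. The weak correlation probably has another cause, and I'd consider these in order:

1. The extractions sampled different material. Methanotrophs are patchy in cover soil, and lysis varies, which could explain the reversals. Homogenise several grams, pool three extractions and use that DNA for both methods.

2. The pipeline is counting relatives of pmoA. KEGG, for example, groups it with amoA. Place the matching reads on a reference tree containing pmoA, pxmA, bacterial and archaeal amoA, and hydrocarbon monooxygenases, then recount. Count pmoB the same way: the enzyme needs both, so a clear mismatch in length-corrected abundance or taxa suggests that one is being miscounted.

3. The primers miss some lineages. Compare them with the dominant pmoA sequences in the most discordant samples, and add group-specific assays if needed. If you use A682r, it also amplifies bacterial amoA.

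4. The measurements are noisy. Twenty-five read pairs carry about 20% counting error, and humics can inhibit the two qPCR assays unequally. Check the raw counts, and confirm that a tenfold dilution adds about 3.3 cycles. If it adds fewer, dilute or clean the DNA.

Before any bench work, check the units, including whether either method corrects for the roughly two pmoA copies per methanotroph. Then plot the estimates on log axes, since a narrow range or two outliers can easily give 0.4 with 20 samples. Methanotroph abundance from a taxonomic profile of the same reads makes a useful third opinion.

The most informative experiment is to run both qPCRs on leftover sequencing DNA and the original qPCR extracts, side by side, for six discordant samples and two that agree. If the sequencing DNA tracks the shotgun figures, the cause is subsampling or extraction. Otherwise, look to annotation and primers. Should it stay unresolved, I'd report the tree-checked shotgun values for relative abundance, and pmoA copies per gram of dry soil separately.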